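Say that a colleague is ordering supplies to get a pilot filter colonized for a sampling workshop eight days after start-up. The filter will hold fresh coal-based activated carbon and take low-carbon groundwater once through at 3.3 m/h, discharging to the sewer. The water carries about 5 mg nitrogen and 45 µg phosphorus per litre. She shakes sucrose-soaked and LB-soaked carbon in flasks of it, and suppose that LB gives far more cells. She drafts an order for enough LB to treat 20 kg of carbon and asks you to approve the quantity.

Choose the soak by how it performs under flow before pricing anything, which here means changing the order to sucrose. Her flasks favour LB because growth on sucrose runs short of minerals in a closed batch. In once-through columns with this kind of carbon and water, the ranking reverses, and sucrose gives about five times as many attached cells in the top layer around day eight. If she wants a comparison of her own, it should use replicate columns at 3.3 m/h, counted on days four and eight.

At 4 mL per gram, 20 kg of washed, dried carbon needs 80 L of sterile solution. At 5.9 g/L, that takes 472 g of sucrose. She should shake the carbon in it for 24 hours at room temperature, then in sterile purified water for another 24 hours before packing.

Expect extra cells in the effluent for about two weeks, and biomass like that on untreated carbon by two months. Neither matters for an early workshop with discharge to the sewer. Order 500 g of sucrose and sample the top of the bed on day eight.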